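It is easy to misread a reporter assay in Vibrio fischeri as showing that a regulator represses a biofilm promoter. When both strains carry a polysaccharide deletion for easier handling, repression can appear that is almost absent from intact bacteria. The mechanism is unknown.

The general point is that a background adopted for convenience may cease to be neutral once another genetic change is added.

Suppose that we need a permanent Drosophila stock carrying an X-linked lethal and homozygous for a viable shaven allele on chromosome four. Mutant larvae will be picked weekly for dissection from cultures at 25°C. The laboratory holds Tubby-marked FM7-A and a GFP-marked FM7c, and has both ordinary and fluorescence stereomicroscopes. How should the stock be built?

Tubby offers easy sorting, as the bacterial deletion offers easy pipetting, and shaven is the added change. The comparison tells us only to ask whether the two are compatible. In flies the answer is known, and the penalty is a stock that never breeds true, for which shaven might be blamed.

FM7-A is an X;4 translocation. Its marked piece, Ts(1), lacks the essential X tip, which travels with the rDNA on an unmarked fourth, Ts(4). A balancer male can be Ts(1)/Y; Ts(4)/shaven, but a second shaven chromosome displaces Ts(4) and kills him. His non-balancer brothers die of the lethal.

Balance the lethal over the fluorescent FM7c first. Then cross in shaven and select homozygotes of both sexes, which also removes any Ts(4) from earlier crosses. Pick mutant larvae by their lack of GFP.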